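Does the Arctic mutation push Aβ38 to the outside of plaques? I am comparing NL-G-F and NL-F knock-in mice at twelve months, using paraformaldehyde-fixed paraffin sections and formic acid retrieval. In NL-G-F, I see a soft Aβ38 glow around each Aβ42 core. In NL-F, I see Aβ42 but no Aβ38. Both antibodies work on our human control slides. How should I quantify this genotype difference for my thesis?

Hold off on quantifying it, because your preparation can produce both patterns. Paraformaldehyde followed by formic acid can smear Aβ38 in NL-G-F and make it undetectable in NL-F, while hardly changing Aβ42. Your human controls cannot rule this out, since human plaques tolerate that treatment.

Repeat the staining on tissue fixed in Bouin's fluid, which gives solid plaques. It contains saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry out, as it becomes explosive. Perfuse with PBS and immerse immediately for one day, keeping the opposite hemisphere in paraformaldehyde for a few mice of each line. Embed, cut at about 6 µm, dewax and use 98% formic acid for four minutes. Double-label as before, adding an N-terminal Aβ stain for shape.

The evidence here is qualitative, so judge your own paired hemispheres under identical imaging settings. Anything that changes with fixative should not be credited to the mutation. If you have no more mice, report both the glow and the missing signal as possible artefacts.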